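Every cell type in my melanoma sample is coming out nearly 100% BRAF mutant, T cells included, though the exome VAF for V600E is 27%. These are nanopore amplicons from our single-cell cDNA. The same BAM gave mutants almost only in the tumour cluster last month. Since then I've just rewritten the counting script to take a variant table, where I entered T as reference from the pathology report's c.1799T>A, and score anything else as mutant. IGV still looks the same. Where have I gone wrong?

You've entered the base from the wrong strand. BRAF lies on the minus strand, so c.1799T>A is A>T in your genome-aligned BAM. Your script therefore scores wild-type A as mutant and the real mutant T as reference.

Set the reference to A and the alternate to T at chr7:140753336 for GRCh38, or chr7:140453136 for GRCh37. Count only T as mutant, and put other bases and deletions in a separate category so that nanopore errors don't become mutations. Rerunning should restore last month's pattern, with T cells near zero. If it doesn't, compare your counts with IGV for an off-by-one error, since pysam positions are zero-based.

Have the script check every reference allele against the genome FASTA, and recheck any other variants copied from pathology reports.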